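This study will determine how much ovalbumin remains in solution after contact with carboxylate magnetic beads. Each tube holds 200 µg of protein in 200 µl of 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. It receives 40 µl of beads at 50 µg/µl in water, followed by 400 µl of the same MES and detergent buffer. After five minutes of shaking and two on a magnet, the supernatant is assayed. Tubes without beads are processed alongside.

We expect most of the ovalbumin to remain dissolved. Predictions from solubility and charge do fail when ethanol is added to about half the volume or more, as in SP3 cleanup. Denatured protein then appears to aggregate onto the beads, and roughly 90% or more can be captured even from detergent at pH 6.0. Here the 400 µl addition is aqueous buffer, so nothing drives that aggregation. The protein stays solubilized by detergent and negatively charged, like the beads, and the ordinary prediction of little binding applies.

The analysis will be a standard depletion measurement.

1. We will measure each supernatant with a detergent-compatible assay, using ovalbumin standards in matching buffer and a blank from beads incubated without protein.
2. We will calculate the dissolved fraction as concentration times 640 µl, divided by 200 µg.
3. We will subtract that fraction from the value for bead-free tubes, made up to equal volume, to separate bead adsorption from loss to the plastic.
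4. We will report the mean and spread across replicates, treating any small, reproducible depletion as nonspecific adsorption.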